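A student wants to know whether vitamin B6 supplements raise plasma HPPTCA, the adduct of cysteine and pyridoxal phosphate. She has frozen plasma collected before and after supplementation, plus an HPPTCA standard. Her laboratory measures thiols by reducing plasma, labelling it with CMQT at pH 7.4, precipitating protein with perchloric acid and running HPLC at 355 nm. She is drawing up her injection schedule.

HPPTCA picks up leftover CMQT slowly, and only after acidification, whereas free thiols are labelled within minutes. Acid probably opens the ring that encloses its sulfur, although this mechanism is inferred.

**1. When should she inject?**

She should leave acidified samples and calibrators at room temperature for five hours, then centrifuge and inject. During the wait, she must not chill them, neutralize them or remove excess CMQT. The finished peak lasts at least 48 hours.

**2. HPPTCA is unstable, so why not inject at once?**

Little of the stable derivative would have formed, and she would miss most of the signal. Early samples read low against fully reacted calibrators, while early calibrators inflate later results. Injection order could therefore imitate a supplement effect.

**3. Would a steady cysteine peak show that labelling is finished?**

It would not, because cysteine barely changes while HPPTCA climbs. Since the timings come from one laboratory, she should follow HPPTCA itself, injecting one preparation hourly and again the next day, and schedule everything on the plateau.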